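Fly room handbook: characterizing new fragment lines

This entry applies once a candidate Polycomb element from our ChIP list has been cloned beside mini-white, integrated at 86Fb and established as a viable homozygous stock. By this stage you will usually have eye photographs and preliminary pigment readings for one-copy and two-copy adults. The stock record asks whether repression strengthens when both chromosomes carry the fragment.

1. Raise the otherwise identical empty reporter at 86Fb alongside your line. This step matters most. Mini-white alone can gain far more than twofold in homozygotes, depending on position, so a line that doubles may be substantially silenced.
2. Collect heterozygotes and homozygotes of both lines at one age and of one sex, since both factors affect eye color.
3. Extract 30 to 50 heads per sample, because pale eyes give imprecise readings near background.
4. Compute (test het / test hom) / (empty het / empty hom), propagating all four uncertainties. This removes the reporter's own response to zygosity. Values clearly above 1 indicate pairing-sensitive silencing, while values near 1 indicate little or none.
5. Record all four pigment values and the empty/test ratio for each zygosity, since either genotype can move the score.
6. Enter "undetermined" if the control is missing, because no assumed baseline can replace it. Paler homozygotes still count as qualitative evidence.
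7. Repeat at other sites, each with its own control, before rejecting a fragment, because silencing depends strongly on position.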